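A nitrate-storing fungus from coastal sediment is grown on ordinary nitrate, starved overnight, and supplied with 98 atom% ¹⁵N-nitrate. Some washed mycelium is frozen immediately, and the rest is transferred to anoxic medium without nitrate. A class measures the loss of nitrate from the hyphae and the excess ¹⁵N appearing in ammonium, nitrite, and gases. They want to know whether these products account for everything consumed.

The usual first move is to subtract labeled products from nitrate lost.

1. Why can that mislead? Nitrate left from growth can outlast starvation, and its unlabeled products get counted as missing nitrogen.

2. What should the class do instead? They should measure f, the ratio of ¹⁵N-nitrate to total nitrate, in the frozen mycelium. Provided f stays constant, recovery equals excess ¹⁵N in products / (f × nitrate lost).

3. If f were 0.5, would an apparent recovery of one half imply another pathway? No, corrected recovery would be complete, because unlabeled products fill the entire gap.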